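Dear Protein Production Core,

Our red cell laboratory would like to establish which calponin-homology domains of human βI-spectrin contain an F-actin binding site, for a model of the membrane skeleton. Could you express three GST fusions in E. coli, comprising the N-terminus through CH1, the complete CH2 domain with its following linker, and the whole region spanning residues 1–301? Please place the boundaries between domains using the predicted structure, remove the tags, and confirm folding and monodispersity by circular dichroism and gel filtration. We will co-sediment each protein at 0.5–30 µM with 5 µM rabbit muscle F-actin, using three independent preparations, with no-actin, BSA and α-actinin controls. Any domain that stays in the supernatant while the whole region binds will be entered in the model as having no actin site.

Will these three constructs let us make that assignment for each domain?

A positive result from either isolated domain would be fairly easy for me to interpret. The no-actin control exposes protein that pellets by itself, BSA checks trapping, and removing GST avoids the extra avidity of a dimeric tag. Circular dichroism and gel filtration make gross misfolding an unlikely explanation for a negative, while α-actinin and the whole region show that the actin can be bound.

My difficulty is with the step from staying in the supernatant to having no site. In a tandem pair, one domain can make a weak contact that matters only when its partner holds it against the filament. With 5 µM actin, a domain with a dissociation constant of 100 µM would be at most about five percent bound, which is easy to miss. Binding by residues 1–301 would not settle this, because CH1 could account for it alone.

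I am also concerned that a correctly folded domain can cover its own binding surface. CH1 is the one I expect to bind, whereas CH2 in these tandems often has a regulatory role. Its first helix packs against the helical core, and if that helix has to move to expose a site, a complete CH2 could pass every quality check and still appear inactive. Boundaries drawn from a predicted structure would preserve exactly that arrangement. I cannot establish masking from the sequence boundaries alone, but none of the three constructs tests it, and I consider it a real risk for a skeleton model in which partners may change the conformation.

So I expect these constructs to identify domains that bind on their own, but I am confident they cannot establish that a domain has no site. I would make all three and add a fourth, CH2 with its linker but without its first helix, roughly twenty residues. It should pass the same folding and no-actin checks, since truncation could make it sticky. Saturable binding by that protein would point to a masked site. Any domain that remains negative should enter your model as having no detectable binding in isolation under these conditions.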